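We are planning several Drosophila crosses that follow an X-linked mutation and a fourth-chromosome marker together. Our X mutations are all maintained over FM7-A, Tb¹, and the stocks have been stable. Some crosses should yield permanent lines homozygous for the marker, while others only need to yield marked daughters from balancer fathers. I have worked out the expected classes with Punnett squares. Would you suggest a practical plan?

Redraw the squares with the balancer as two pieces, since it is an X;4 translocation. Ts(1) bears the visible markers, and Ts(4) is an unmarked fourth carrying the rDNA and indispensable X-tip genes. Writing them as one chromosome predicts males that cannot live.

For permanent lines, change to another balancer, such as fluorescent FM7c, before fixing the marker. FM7-A males depend on Ts(4), and marker homozygosity displaces it.

For marked daughters, write the fathers as Ts(1)/Y; Ts(4)/marker. With normal mothers, the marked share of daughters is p = tv/(tv + 1 − t), where t is the marker's frequency in Ts(1) sperm and v is those daughters' relative survival. Equal transmission and halved survival would give a third, but transmission has not been measured and the yield could be much lower. Run a small cross, count each sex separately, and screen the number you want divided by the lower confidence limit of p.

Your stocks can stay as they are for routine X balancing, but keep them out of nondisjunction assays and bobbed tests.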